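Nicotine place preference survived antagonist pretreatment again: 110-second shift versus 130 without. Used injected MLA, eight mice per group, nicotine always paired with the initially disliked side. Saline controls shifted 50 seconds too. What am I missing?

You're probably blocking the wrong receptor. MLA mainly targets α7, whereas nicotine place preference in mice depends chiefly on β2-containing receptors and survives α7 deletion. Your result is what I'd expect.

Two other things could obscure an effect:

- The biased design inflates the shift. Your saline mice gained 50 seconds, probably through habituation and regression to the mean, so the nicotine effects are really about 80 and 60 seconds. Some of that could also be reduced anxiety about the disliked side.
- Eight per group is too few to resolve a 20-second difference with typical scatter, so partial blockade remains possible.

The quickest test is DHβE, about 2 mg/kg s.c., 5–15 minutes before each nicotine conditioning session. Run vehicle plus saline, vehicle plus nicotine, DHβE plus nicotine and DHβE plus saline, the last to catch any aversion. Plan on 12–16 mice per group, adjusted to your observed variance.

Balance the compartment cues, counterbalance the paired side and exclude strongly biased mice by a preset rule, such as over 65% of pretest time on one side. Test drug-free and analyze the nicotine by antagonist interaction.

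If DHβE brings the shift down to control levels, you have your answer. Otherwise, try mecamylamine at 1 mg/kg. If preference survives that too, look at apparatus bias and handling before pursuing other subtypes.

Your result alone doesn't exclude α7, since injected MLA enters the brain poorly and may leave most receptors free. It does work in some settings, so check brain occupancy by ex vivo radioligand binding at your dose and timing if you need to make that claim.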